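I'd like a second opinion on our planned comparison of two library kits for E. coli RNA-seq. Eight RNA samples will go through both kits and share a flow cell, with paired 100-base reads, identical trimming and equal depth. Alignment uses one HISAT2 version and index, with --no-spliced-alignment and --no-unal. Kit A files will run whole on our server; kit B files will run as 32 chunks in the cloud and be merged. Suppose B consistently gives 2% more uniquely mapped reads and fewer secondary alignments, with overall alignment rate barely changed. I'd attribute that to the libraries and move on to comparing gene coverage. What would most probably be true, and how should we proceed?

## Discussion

What differs between the arms besides the kit? The RNA, flow cell, trimming, depth and index all match. Spliced alignment is off, so false junctions are no concern. That leaves whole files against chunks.

Could splitting lose reads? A missing chunk would remove about 3% of them, but would barely change the proportions. Could dropping unaligned reads distort the denominator? It could if rates came from the BAM files, but both arms use that flag. With overall alignment steady, reads seem to be moving from the multimapped class to the unique class.

Does HISAT2 treat each pair independently of its position in the file? Mostly it should. Its best known dependence on earlier reads comes from reusing splice sites it has discovered, and you have disabled splicing. Its random choices are seeded from each read's own details. Renaming reads could change which tied location wins, but I would not expect a consistent gain in uniqueness.

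What happens at the merge? An ordinary merge keeps secondary records and their tags. Each pair sits in one chunk and sees the whole index, so its competing locations are all considered together. I see no route there for chunking to favour unique reads.

Can the libraries produce this pattern? Yes, easily. E. coli has seven nearly identical rRNA operons, so residual rRNA aligns well but to several places. A kit that carries slightly less rRNA gives more unique reads and fewer secondary alignments at the same overall rate. Longer inserts could also resolve some repeats.

I think the difference most probably belongs to the libraries, with lower rRNA carryover my leading explanation. I am fairly confident of the attribution and less so of the mechanism. Go ahead with the gene coverage comparison as planned.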